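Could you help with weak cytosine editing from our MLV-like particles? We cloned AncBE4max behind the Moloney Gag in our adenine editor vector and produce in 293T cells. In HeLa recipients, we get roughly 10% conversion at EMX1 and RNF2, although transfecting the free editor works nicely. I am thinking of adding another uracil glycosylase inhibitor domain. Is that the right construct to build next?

I would first build one with human-optimized Gag codons. Your editor is now translated as part of Gag, whose native coding sequence can hold back the entire fusion. Transfecting the free editor never tested that, and a fast adenine editor may cope with scant loading.

Make only synonymous changes, confined to the fusion's Gag, and use your existing helper. Prepare old and new particles on the same day, giving each 75 cm² flask 1,125 ng fusion, 3,375 ng helper, 400 ng envelope and 4,400 ng guide plasmid. Run Cas9 and p30 ELISAs, and divide editor by p30 to assess loading. Editor content may roughly double. Then titrate both preparations on HeLa cells and compare equal doses at EMX1, RNF2 and a few other loci.

More cargo with more editing means you were short of editor. Unchanged cargo calls for checking fusion expression and the fusion-to-helper ratio. More cargo without more editing points toward guide loading, release, deamination or uracil repair. Whether recoding beats an extra inhibitor is unknown, so keep your idea in reserve.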